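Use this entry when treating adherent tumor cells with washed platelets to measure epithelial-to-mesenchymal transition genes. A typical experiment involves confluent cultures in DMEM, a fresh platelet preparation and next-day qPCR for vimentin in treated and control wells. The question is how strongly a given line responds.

1. Titrate EGTA, added immediately before platelets, before scoring any line as weak. Medium calcium can suppress induction, probably by permitting early platelet activation.
2. Cover 0, 1, 1.5, 2, 2.5 and 3.5 mM. About 2 mM matches DMEM's calcium, while over 3 mM can almost extinguish induction.
3. Select the best platelet response that preserves attachment, baseline expression and the response to 20 ng/mL TGF-β, because chelation also affects cells.
4. Verify the benefit in each medium, since evidence is scant and lower calcium calls for less EGTA.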